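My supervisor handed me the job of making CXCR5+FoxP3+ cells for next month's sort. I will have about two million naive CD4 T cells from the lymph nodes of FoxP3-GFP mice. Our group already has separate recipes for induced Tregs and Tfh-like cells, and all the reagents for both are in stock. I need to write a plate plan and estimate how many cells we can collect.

Could I simply chain our two recipes? No, because the Treg recipe's IL-2 would restrain CXCR5, and the Tfh recipe's IL-6, IL-21 and IL-2 blockade would then dismantle the FoxP3 I had induced. I don't need a separate push for CXCR5 anyway. TGF-β provides it, as long as it is there when activation begins. The important decision is to leave IL-2 entirely to the cells.

Two million cells will fill fifty flat-bottom wells at 4×10⁴ in 200 µL complete RPMI. I'll coat with anti-CD3 and anti-CD28 (2 µg/mL each), and my seeding medium will contain three supplements: TGF-β at a provisional 5 ng/mL, anti-IFN-γ at 10 µg/mL and anti-IL-4 at 10 µg/mL. The plate then stays put for 3.5 days.

For planning, I'll multiply the live harvest by 0.4 and allow for sorting losses. That fraction has only one laboratory behind it, so I'll pilot it first, with no-TGF-β, added-IL-2 and IL-6/IL-21 wells to place my gates. I'll also stain for FoxP3 itself, since GFP can linger.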